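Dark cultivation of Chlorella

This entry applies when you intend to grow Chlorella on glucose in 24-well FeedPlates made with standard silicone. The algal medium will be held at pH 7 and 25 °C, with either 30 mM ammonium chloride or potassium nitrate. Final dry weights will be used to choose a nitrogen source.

1. Prepare three cell-free wells per medium, matching pH and osmolality. Ammonium above roughly 20 mM halves measurable glucose delivery in standard 96-well plates with cell-free Wilms-MOPS medium (pH 7.5, 37 °C). If that extends here, it would unfairly favour nitrate.
2. Shake for 24 hours at 25 °C, weigh and assay glucose. Weighing corrects for evaporation.
3. Borrow no constants between formulations, because “high release ++” silicone barely responds to ammonium in Wilms-MOPS.
4. If the difference clearly exceeds the normal 10% scatter, measure delivery over time in each medium. Otherwise, one of them suffices.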